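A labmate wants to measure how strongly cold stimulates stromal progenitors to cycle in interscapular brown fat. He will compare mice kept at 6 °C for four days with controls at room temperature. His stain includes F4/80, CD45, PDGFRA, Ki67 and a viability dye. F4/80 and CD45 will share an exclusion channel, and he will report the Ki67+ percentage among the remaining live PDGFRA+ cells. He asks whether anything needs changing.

The design is sound. F4/80 with Ki67 can mislead in cold brown fat when the double-positive cells are called dividing macrophages, since immune proliferation transcripts there lie mainly in dendritic cells, some of which express the F4/80 gene. Here, though, F4/80 only helps CD45 remove immune cells. Whether a discarded cell is a macrophage or a dendritic cell has no effect on the stromal result.

He should select live single cells, drop those positive in the exclusion channel, gate on PDGFRA, and compare Ki67+ percentages with the mouse as the replicate. He can proceed as planned.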